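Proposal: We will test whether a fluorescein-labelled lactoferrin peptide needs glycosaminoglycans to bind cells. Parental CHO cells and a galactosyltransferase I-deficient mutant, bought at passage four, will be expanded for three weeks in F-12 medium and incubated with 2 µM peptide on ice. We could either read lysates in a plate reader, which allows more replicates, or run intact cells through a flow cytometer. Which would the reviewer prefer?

Review: Your control is defined by a defect, and many divisions separate its purchase from its use. Over such an interval, any cells without the defect will gain ground if they multiply faster. Gene editors meet this when a permanent, harmless edit becomes rarer in a culture, probably because the edited cells took up the most toxic delivery reagent and lag behind.

Here the unwanted cells would be those making heparan sulfate. If nine in ten bound peptide like the parent, only a tenth of the true difference would remain, and you might dismiss a real dependence. A lysate would conceal the mixture however many wells you read.

Choose the cytometer. Even a low-passage stock of this mutant can contain heparan sulfate-positive cells that take over within weeks, although how often and why are unknown. At the passage used for binding, let trypsinised cells recover for an hour, then stain both lines with the anti-heparan sulfate antibody 10E4, including a viability dye and a secondary-only control. If the mutant histogram shows a positive subpopulation, subclone at 0.5–1 cell per well and compare binding to a negative clone and a positive sibling.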